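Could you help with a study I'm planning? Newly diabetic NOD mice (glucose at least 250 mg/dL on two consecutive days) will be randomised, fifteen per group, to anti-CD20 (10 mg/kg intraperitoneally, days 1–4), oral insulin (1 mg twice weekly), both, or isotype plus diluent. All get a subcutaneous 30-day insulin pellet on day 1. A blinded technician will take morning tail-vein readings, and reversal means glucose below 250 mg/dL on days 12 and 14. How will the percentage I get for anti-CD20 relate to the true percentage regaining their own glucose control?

The glucose in each tail-vein drop reflects all the insulin acting on the mouse, whether it comes from surviving beta cells or from the implant. Oral insulin is largely digested and contributes almost nothing directly. The pellet, however, is less than halfway through its 30-day life on days 12 and 14, and its purpose is to lower glucose in animals that cannot do so themselves. A mouse with almost no beta-cell function can therefore meet your definition of reversal. For this to be negligible, nearly all the pellets would have to be spent or inadequate by day 12, which is unlikely.

Giving every group pellets does not rescue the comparison. If the implant alone holds most mice below 250 mg/dL, all four groups approach the ceiling, and subtracting the control percentage could erase a real benefit. Failures may say more about pellet release than about treatment.

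The pellet might also change the underlying response, since relief from high glucose can rest beta cells and help them recover. That could shift the true remission rate somewhat, but insulin support alone rarely gives lasting remission in NOD mice, and your control group would reveal it once the insulin was gone. It is much smaller than the direct effect on your readings.

Your anti-CD20 percentage will most likely overestimate the percentage regaining their own control, probably greatly, with many apparent reversals in the isotype group too. Keep the pellets for support, but judge reversal after removing them or after they are clearly exhausted. Because release does not stop sharply on day 30, I would require sustained readings below 250 mg/dL over roughly days 45 to 60 without further insulin, checking that the controls have relapsed. Stimulated mouse C-peptide, which the pellet does not supply, would then confirm the animals' own secretion.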